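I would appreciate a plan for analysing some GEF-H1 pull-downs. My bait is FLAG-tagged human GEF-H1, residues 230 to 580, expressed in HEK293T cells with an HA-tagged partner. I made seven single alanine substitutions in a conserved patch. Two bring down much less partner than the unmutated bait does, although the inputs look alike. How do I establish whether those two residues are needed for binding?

A partner band appears when a complex forms in the cells or lysate and survives the washes, so its strength reflects affinity, the amounts of both proteins and the state of the bait. With full-length GEF-H1, that state includes inhibitory phosphorylation at S886, which a distant substitution can increase. Mutants of the whole protein therefore need testing with and without S886A. Your bait ends at residue 580 and has no S886 to phosphorylate, so the ordinary comparison with unmutated bait is the right one.

1. Confirm the plasmids by sequencing. Transfect the unmutated fragment and all seven mutants together, with the same amount of partner plasmid. Include the partner with empty FLAG vector to measure sticking to the beads.
2. Lyse the samples identically, and check that both proteins reach the soluble fraction at comparable levels.
3. Precipitate from equal amounts of lysate, keep the washes uniform, and blot for FLAG and HA within the detector's linear range.
4. Subtract the empty-vector background from each HA signal and divide by precipitated FLAG. Express this ratio as a fraction of the ratio for the unmutated fragment on the same blot.
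5. Repeat with at least three independent transfections, and plot the individual values.
6. Check that the two weak binders fold, for example by comparing their melting curves or limited proteolysis patterns with those of the unmutated fragment. Test a second partner of this region to see whether the defect is selective.

If the loss is reproducible and the mutants are folded, report that both residues are needed for efficient binding by this fragment and are plausible contacts. Co-immunoprecipitation cannot exclude a bridging protein, so use purified components if you also want to claim that the interaction is direct.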